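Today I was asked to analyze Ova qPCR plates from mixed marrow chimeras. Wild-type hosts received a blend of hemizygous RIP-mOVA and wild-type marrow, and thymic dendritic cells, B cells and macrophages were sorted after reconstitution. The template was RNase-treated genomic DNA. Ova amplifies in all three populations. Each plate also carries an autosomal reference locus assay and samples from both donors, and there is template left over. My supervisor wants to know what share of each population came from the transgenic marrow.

I will use ordinary relative quantification against the transgenic donor and read the Ova signal as donor contribution.

Seeing Ova in dendritic cells from this line did make me pause. When the template is standard cDNA, RIP-mOVA thymus gives signal across several antigen-presenting subsets, while RIP-OVAhi gives it only in mature medullary epithelial cells. Antisense RNA may account for some of that breadth, so an expression claim would call for checking the line and the strand.

These plates contain genomic DNA, though, and nothing was reverse-transcribed. Every cell descended from the transgenic donor carries the insert, whether it transcribes one strand, both or neither. Signal in all three lineages is what engraftment should produce. My steps are the usual ones.

1. I will check that Ova is absent from the water and wild-type donor wells, that replicates agree, and that each assay gives one product.
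2. I will confirm with diluted donor DNA that both assays have similar efficiencies near 100% and that my samples fall within the linear range.
3. For each sample, I will calculate ΔCt = Ct(Ova) − Ct(reference locus).
4. I will subtract the pure transgenic donor's ΔCt to get ΔΔCt. The percentage of cells from that donor is then 100 × 2^(−ΔΔCt). Using the actual donor as calibrator cancels out the number of copies in the insert.
5. I will check the calculation on known mixtures of the two donor DNAs and use that standard curve if the efficiencies differ.
6. I will report each population for each mouse, with the spread between animals. A one-cycle error means a twofold change, so small differences deserve little weight.

I will label the axis as the percentage of cells derived from RIP-mOVA marrow and send the figure to my supervisor.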